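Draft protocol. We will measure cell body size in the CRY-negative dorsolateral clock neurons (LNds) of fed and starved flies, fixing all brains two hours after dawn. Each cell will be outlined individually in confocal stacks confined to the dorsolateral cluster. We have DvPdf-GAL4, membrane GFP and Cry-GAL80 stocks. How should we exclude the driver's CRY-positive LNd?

Comments. Daily changes in size won't confound this, since fixation time is constant.

Selecting cells by subtraction can mislead when unwanted ones escape and contribute to the readout. One Cry-GAL80 copy does remove less from this driver than CRY staining predicts, sparing the PDF-positive small ventrolateral neurons. That would confuse a behavioural experiment. Those cell bodies, however, lie outside your stacks and cannot enter an individual outline. Within your cluster, the pairing removes the CRY-positive LNd and appears to retain the others, so ordinary subtraction serves.

1. Cross to obtain the driver, GFP and one Cry-GAL80 copy.
2. Fix and image both diet groups identically.
3. Outline the labelled LNds, expecting roughly three per hemisphere, and average by brain.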